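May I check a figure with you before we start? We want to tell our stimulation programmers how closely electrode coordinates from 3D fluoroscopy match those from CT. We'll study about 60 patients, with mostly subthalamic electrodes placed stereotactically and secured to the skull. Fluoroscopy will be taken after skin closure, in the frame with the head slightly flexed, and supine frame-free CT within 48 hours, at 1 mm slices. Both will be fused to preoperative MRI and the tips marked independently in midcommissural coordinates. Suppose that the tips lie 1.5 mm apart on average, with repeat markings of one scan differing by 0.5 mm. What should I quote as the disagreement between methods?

The measured separation combines differences in imaging and fusion, marking error, and any true movement of the electrode between scans.

Movement deserves consideration because air admitted during surgery lets the brain sag, and its reabsorption could carry the electrode with it. To change the figure materially, tips would have to move by roughly a millimetre. However, shift is greatest at the frontal cortex and much smaller near the deep, central subthalamic nucleus. Both scans also follow closure, with the leads anchored and the head in a broadly similar position, and much of the air is often still present within 48 hours. As a rough estimate, movement would be a few tenths of a millimetre. An independent 0.5 mm shift would reduce the underlying disagreement only to about 1.4 mm. Patients with large air collections could be exceptions, but are unlikely to dominate the mean. Head flexion itself is removed by registration to common coordinates.

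Marking error is similarly modest. Independent errors combine approximately in quadrature, so removing the 0.5 mm repeat difference leaves the square root of 2.25 minus 0.25, again about 1.4 mm. Direct subtraction to give 1.0 mm would be wrong, and programmers will encounter marking error in practice anyway.

The figure to quote is therefore a mean disagreement of about 1.5 mm, including fusion and marking, alongside repeatability of 0.5 mm. The spread and signed difference on each axis should accompany it. It describes agreement between the two methods, without showing which lies closer to the true position.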